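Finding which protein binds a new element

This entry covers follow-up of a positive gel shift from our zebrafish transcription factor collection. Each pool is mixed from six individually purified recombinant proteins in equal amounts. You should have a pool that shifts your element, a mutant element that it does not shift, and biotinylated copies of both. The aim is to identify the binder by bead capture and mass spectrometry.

Most people would run wild-type and mutant beads side by side once, and here that is correct. Passing each supernatant onto fresh beads of the opposite type is useful for extracts, where masses of sticky proteins obscure a factor that also leaks into the control. Six purified proteins present no such crowd.

1. Load both bead types with equal DNA, so that differences reflect sequence.
2. Put the pool in gel-shift buffer with titrated poly(dI-dC). Start low, because clean proteins need little competitor.
3. Divide it equally between the beads and rotate for an hour in the cold to allow binding.
4. Wash identically, so that recoveries are comparable.
5. Elute in salt steps up to 1 M KCl, since tight binders release late, and locate the activity by gel shift.
6. Submit that eluate and its control, and compare the amounts of all six proteins. Use enrichment, because the true binder may appear weakly on mutant DNA.
7. Confirm by gel shift with the individual stocks, alone and mixed, in case binding requires a partner.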